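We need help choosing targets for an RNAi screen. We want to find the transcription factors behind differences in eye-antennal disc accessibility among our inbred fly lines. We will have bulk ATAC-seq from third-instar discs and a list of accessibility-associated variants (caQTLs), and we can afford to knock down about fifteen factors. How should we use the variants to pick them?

A quick list from one all-peak motif test would feature Grainyhead while omitting other good targets, including known eye regulators. In this disc, dozens more motifs surface when you test the regions characteristic of individual cell populations.

Run the all-peak test, then build region sets from a separate single-cell ATAC atlas, using cisTopic binarized at 0.985. In each set, ask by Fisher's exact test whether caQTLs produce Cluster-Buster score gains or losses exceeding 3 more often than unassociated SNPs do. Take those controls strictly from the same set, or you risk spending crosses on motifs that are merely abundant there. Correct jointly over motifs and sets, and sort the hits into families.

Before ordering stocks, rerun both tests with one caQTL per peak, one cutoff and one control pool. Compare the number of added families with about 100 shuffles of peaks among sets, keeping SNPs attached and set sizes and caQTL counts similar. If the real sets are clearly ahead, divide your fifteen slots between pooled hits and the new candidates. If not, order stocks for the pooled hits.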